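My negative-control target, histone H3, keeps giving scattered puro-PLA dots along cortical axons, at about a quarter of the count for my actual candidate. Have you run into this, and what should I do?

Most likely this is assay background, which is common in puro-PLA. A fourfold excess for your candidate is encouraging, but each antibody has its own background, so I wouldn't simply subtract the H3 count.

The quickest test is to run both targets with no puromycin, with 40 µM anisomycin added 30 minutes before and during labelling, and with each primary omitted in turn.

If dots persist without puromycin, suspect nonspecific binding. Titrate each primary two- to fourfold lower, block for a full hour, wash longer and never let the coverslips dry. Dots that survive omitting a primary point to the PLA probes or sticky coating, so check cell-free areas too.

If the dots need puromycin and fall with anisomycin, the H3 antibody may be binding nonspecifically near other labelled peptides, or recognising another new protein. Try a second H3 antibody, ideally against the N-terminus, alongside a concentration-matched IgG control.

They could also be real H3 made elsewhere, since puromycylated peptides leave ribosomes and diffuse, even with cycloheximide or emetine present. Dots that thin out with distance from the soma suggest this. Shorten the pulse to about five minutes at 2 µM, rinse quickly, fix immediately and score axons at least 100 µm from any cell body. Exclude stretches touching glia, which make histones too. These steps cannot rule out a somatic source, as fast transport can cover hundreds of micrometres in minutes. Whether that matters for H3 or your candidate needs testing. If you have microfluidic chambers, add puromycin only to the axons, keeping that side at a lower volume, and check that somata stay blank. In sister chambers, label only the somatic side and count axonal dots to measure crossover.

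For the next run, count dots per 100 µm of axon within a tau or βIII-tubulin mask, blinded and with fixed settings, across three independent cultures. Include a few labelled somata to confirm that the H3 assay still works after dilution. If your candidate clearly exceeds its own controls, a little residual H3 signal is acceptable.

If H3 stays high, switch to another target whose mRNA is absent from your axons by smFISH, as histone transcripts can be present in axons. The strongest fallback is to show that your candidate's signal disappears after knockdown and persists in axons severed before labelling.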